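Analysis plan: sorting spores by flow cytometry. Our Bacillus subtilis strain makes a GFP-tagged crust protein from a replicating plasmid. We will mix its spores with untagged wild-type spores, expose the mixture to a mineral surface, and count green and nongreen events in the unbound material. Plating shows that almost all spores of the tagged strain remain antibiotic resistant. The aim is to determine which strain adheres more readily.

Nongreen events cannot yet be assigned to the wild type. Plasmid fusions can leave many spores dark despite retention above 99%, because resistance does not demonstrate expression or assembly. We will therefore integrate one copy at amyE, expecting weaker but more uniform fluorescence. Before mixing, we will run each strain alone, select spores by scatter, set the fluorescence threshold using the wild type, and divide positive events by all spore events. This check is essential because the evidence for labeling above 90% after integration comes from one species' exosporium proteins.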